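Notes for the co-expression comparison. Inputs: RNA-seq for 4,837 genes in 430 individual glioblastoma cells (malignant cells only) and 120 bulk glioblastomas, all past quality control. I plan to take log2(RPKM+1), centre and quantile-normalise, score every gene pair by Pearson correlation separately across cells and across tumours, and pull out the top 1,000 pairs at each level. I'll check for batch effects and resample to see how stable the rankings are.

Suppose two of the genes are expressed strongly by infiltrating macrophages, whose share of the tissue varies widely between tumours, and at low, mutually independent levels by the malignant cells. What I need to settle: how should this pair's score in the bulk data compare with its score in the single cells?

The important detail is that the two datasets sample different cell populations. The single-cell set contains only malignant cells, while each bulk sample also contains RNA from its macrophages. For these two genes, the main source of expression is present in one dataset and absent from the other.

In bulk, each gene's signal is roughly the macrophage share of the RNA multiplied by its macrophage expression, plus a small malignant contribution. That share varies widely, so both genes will be high in macrophage-rich tumours and low in macrophage-poor ones. This common variation should dominate their independent fluctuations, and it requires no regulatory connection between them. Log transformation, centring and quantile normalisation will change the scale but largely preserve the pattern.

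Across the malignant cells, that shared driver is missing and the genes vary independently. With 430 cells, sampling scatter around zero is roughly 0.05, so chance values within about 0.1 either way are unremarkable. Differences in detection efficiency between cells could add a weak positive correlation, but that is unlikely to approach the bulk effect.

The 4,837 genes give about 11.7 million pairs, so the top 1,000 represent less than 0.01%. This pair is a credible candidate for the bulk list, although its inclusion depends on competition from other tightly correlated pairs. It should fall far short of the single-cell list. The bulk correlation should also survive resampling and batch checks, because the variation in composition is real. Adjusting for a macrophage score built from other markers should shrink it substantially.

I expect a strong positive correlation in bulk and a value near zero in the single cells. I will interpret the bulk score as shared dependence on macrophage abundance, which gives no evidence of co-regulation within malignant cells.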